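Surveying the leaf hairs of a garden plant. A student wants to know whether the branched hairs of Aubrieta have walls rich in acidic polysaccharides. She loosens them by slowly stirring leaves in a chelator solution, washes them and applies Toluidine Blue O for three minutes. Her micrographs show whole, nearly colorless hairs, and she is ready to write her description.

Such images arise when walls either lack acidic polysaccharides or have not yet taken up the dye. In Arabidopsis, gently stirred trichomes should get about an hour, whereas vortexed ones color within five minutes, probably because damage admits dye. Three minutes therefore cannot establish absence.

Another species needs its own timing. The student should stain aliquots in the dark for 5, 30, 60 and 120 minutes, then adopt a time at which the pinkish purple fraction has stopped rising. She should suspect scarce pectin only if prolonged staining and Ruthenium Red are both weak.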